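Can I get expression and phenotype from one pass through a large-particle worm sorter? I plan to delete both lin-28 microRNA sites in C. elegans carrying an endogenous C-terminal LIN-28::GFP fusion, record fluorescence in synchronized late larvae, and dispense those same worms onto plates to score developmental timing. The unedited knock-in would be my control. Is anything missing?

You need an untagged pair. Although the knock-in looks normal, its GFP hides the retarded development this deletion causes, in all likelihood by making LIN-28 less potent. Your sorted mutants would be brighter yet develop apparently normally, making the sites seem dispensable.

Make exactly the same deletion in untagged worms. Use the sorter to compare tagged mutant and tagged parent at matched stages, and check by RT-qPCR that mRNA rises similarly in both backgrounds. Take your timing result from the untagged mutant and its parent.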